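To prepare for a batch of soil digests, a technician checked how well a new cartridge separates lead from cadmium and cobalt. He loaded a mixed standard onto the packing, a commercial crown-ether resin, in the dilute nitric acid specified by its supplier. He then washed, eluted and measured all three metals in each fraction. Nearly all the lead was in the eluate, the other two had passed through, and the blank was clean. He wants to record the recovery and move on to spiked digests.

A quick recovery figure can wrongly credit sequence recognition when the sorbent is DNA, which holds divalent metals indiscriminately in dilute buffer. Lead aptamers on Sepharose therefore call for loading and washing in 5 mM MgCl₂ at pH 6.0, alongside control DNA. This packing, however, is a crown-ether resin. It has no DNA backbone to create that background, and he has measured where the competitors went. He should keep the supplier's medium, record recovery as 100 × eluate concentration × eluate volume / mass loaded, and proceed to the digests.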